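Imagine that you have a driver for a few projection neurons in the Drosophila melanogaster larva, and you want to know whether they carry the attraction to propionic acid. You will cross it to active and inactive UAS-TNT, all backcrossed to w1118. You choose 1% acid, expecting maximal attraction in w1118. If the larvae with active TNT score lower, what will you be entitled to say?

You can say less than you would like. Under these very conditions, genetic controls can themselves be poorly attracted, backcrossing notwithstanding. Perhaps the active TNT strain impairs attraction with no driver present. Perhaps it is residual background, or the batch. Your low score could therefore have nothing to do with projection neurons.

So make two more genotypes, each TNT line without the driver. Put your three controls beside w1118 and see whether they match. If they do, keep 1%. If any is weak, go up, and take the lowest dose that clearly attracts all three. Five percent is workable, though that doesn't make it the optimum.

Now run all four genotypes together. For each plate, subtract the solvent count from the odor count and divide by their sum. Analyze those scores by ANOVA with post-hoc tests.

And here is the rule to write down. You say that these neurons contribute, at this dose, only when silenced larvae fall below both the driverless active line and the driver with inactive TNT.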